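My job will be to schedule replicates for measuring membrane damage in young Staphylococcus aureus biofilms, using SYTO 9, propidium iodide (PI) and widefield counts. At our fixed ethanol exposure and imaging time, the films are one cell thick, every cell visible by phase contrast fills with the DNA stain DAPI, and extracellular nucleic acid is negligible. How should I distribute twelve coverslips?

Before planning for precision, I should ask whether injury could erase my indicator, since repetition never recovers cells that a method systematically misses. Bacteria apparently drained of nucleic acids give PI no target, while SYTO 9 can stay on their edges, undisplaced. Those rings look live in widefield, making green only an upper limit on survival and red a lower limit on damage. Labs differ in seeing this, so green cells merit higher-resolution checks wherever emptying is possible.

That error needs empty cells, though, and here every cell found by shape contains DNA. PI has something to bind in any cell it enters. I'll keep the ordinary counts and use three independent cultures on separate days, each supplying two treated and two untreated coverslips, with culture as the unit of analysis.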